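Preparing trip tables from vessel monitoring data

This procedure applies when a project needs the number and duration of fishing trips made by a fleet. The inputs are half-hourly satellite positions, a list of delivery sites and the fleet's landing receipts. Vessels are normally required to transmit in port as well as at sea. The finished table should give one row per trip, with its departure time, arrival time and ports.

Do not simply cut tracks at port polygons. In North Pacific pollock tracks, about one trip in eight can lack an in-port record at one end, probably mostly through transmission gaps.

1. Zone each port and floating processor separately. Use 10 nautical miles where vessels approach only to call, and less near grounds or traffic, so passing vessels are not counted.
2. Infer hidden calls from distance to port, speed and time between records, with thresholds tuned by port. This matters most, because a missed call merges two trips and can more than double the apparent duration.
3. Fill missing end ports from date-checked receipts. If the port implies an impossible speed, take the one nearest the last record before the gap.
4. Extend trips to the dock, since zone edges omit travel. Extrapolate linearly in small zones. In large ones, add mean boundary-to-dock time from gap-free tracks, by port and direction.

The resulting pollock durations generally match observer records, though no comparison with polygons alone exists. For other fleets, check against observer-timed calls before releasing the table.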